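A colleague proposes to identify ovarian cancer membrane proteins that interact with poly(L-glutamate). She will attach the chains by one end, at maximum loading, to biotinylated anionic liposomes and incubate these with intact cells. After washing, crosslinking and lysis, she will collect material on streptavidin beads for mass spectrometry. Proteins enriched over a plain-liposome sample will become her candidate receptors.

Add a layered formulation, and measure cell association before booking mass spectrometry. Coat anionic liposomes with poly(L-arginine), then 100-residue poly(L-glutamate). Give her cells fluorescent bare, grafted and layered versions at 1 µg/mL lipid for 4 hours. Wash and read them, remove background using untreated cells and particle-only wells, and account for differences in brightness.

The pull-down depends on particles contacting cells, and her design may have less contact than its control. Dense end-grafting of this polymer is known to reduce association about tenfold in one ovarian cancer line, where layering increases it about tenfold over bare. An empty candidate list could thus reflect the attachment and be misread as an absence of binding partners. The outcome depends on polymer and cells as well, since lipid-anchored hyaluronan promotes uptake in CD44-rich liver cancer cells.

Scaling up the lipid has not been shown to rescue the graft. Provided the pilot confirms the gain, she should use layered liposomes as bait, with a poly(L-arginine)-only control to flag proteins captured by the underlayer.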